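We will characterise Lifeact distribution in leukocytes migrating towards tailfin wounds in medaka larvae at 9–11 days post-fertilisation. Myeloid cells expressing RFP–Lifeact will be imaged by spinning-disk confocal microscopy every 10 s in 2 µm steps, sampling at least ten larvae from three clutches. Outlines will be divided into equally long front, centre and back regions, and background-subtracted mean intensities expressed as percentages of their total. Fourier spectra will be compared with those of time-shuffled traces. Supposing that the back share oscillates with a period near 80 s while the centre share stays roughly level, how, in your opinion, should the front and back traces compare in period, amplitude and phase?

Expressing each region as a percentage of the total forces the three values to sum to 100 in every frame. If the centre stays level, whatever the back gains the front must lose.

Membrane folding could brighten one end without any true enrichment of actin, but would that alter the comparison? It would have to break the fixed sum, and it cannot. Actin assembly, folding and noise all pass through the same normalisation, so the source of the brightness has no bearing on how the two traces relate.

The front should therefore oscillate with the same period, about 80 s, and the same amplitude in percentage points, half a cycle (180°, or about 40 s) out of phase with the back. With the centre at 30%, for instance, a back share rising from 35% to 45% means a front share falling from 35% to 25%. Eight frames per cycle will resolve this, and the two Fourier peaks should match. The mirroring follows from the arithmetic, so it is not separate evidence of front–back coordination.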